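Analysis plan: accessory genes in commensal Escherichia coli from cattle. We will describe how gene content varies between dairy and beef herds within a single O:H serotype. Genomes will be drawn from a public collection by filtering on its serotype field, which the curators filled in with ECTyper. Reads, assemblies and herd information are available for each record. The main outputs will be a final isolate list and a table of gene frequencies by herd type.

We will first run ECTyper ourselves on every assembly, recording its version and settings. A stored call may not reproduce even with the same program, and conflicts that run in one direction could bring a whole second serotype into our gene table. In Salmonella, something like one stored call in twenty can differ. That evidence is narrow and lacks laboratory confirmation, so we will measure the E. coli rate ourselves.

The remaining steps are as follows.

1. We will add a read-based serotype call and a core genome MLST (cgMLST) profile, keeping each source in its own column.
2. For each pair of serotype sources, we will divide matching calls by isolates compared. Conflicts will be grouped by alternative serotype and differing antigen, with partial calls tallied separately.
3. Samples with contamination warnings and multiple O or H types will be set aside, because mixtures can yield a combination that neither strain carries.
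4. We will add references for every alternative serotype, preferably serologically confirmed.
5. We will build a tree of the disputed locus, usually fliC or the O-antigen genes, including references and undisputed isolates.
6. We will cluster cgMLST allele profiles and, separately, gene content. The nearest reference's name will not settle conflicts, since close relatives can carry different antigens.
7. A group will be relabelled or removed when our calls, the antigen tree and the clustering all contradict its stored serotype. If only genome similarity supports a change, it will be marked unresolved. Divergence alone is insufficient, because a serotype can span several lineages.

Gene frequencies will be calculated with and without unresolved groups, and obtainable representatives will be tested with antisera. We will describe agreement between programs as concordance and acknowledge that our filter misses true members filed under other serotypes.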